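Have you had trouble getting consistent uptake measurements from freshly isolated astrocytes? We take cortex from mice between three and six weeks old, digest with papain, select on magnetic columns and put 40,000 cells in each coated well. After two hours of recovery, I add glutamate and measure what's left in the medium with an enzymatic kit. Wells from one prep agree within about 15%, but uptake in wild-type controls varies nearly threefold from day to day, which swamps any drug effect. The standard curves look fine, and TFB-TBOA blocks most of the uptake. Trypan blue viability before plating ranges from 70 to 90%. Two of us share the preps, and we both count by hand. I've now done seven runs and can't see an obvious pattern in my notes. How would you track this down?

My best bet is that the number of healthy, attached astrocytes differs between days, even though you nominally plate 40,000. Tight replicates, good standards and TBOA sensitivity all point to the prep rather than the detection. I'd check these in order.

1. Counting and attachment can easily compound. Debris resembles cells in trypan blue, and viability before plating says little about survival two hours later. Count with acridine orange and propidium iodide, plate by live count, and normalise to calcein-positive cells attached after the assay.
2. Age matters because GLT-1 is still rising over this period. Narrow the window to a few days, ideally at five to six weeks.
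3. Purity can vary. If you select with ACSA-2, oligodendrocyte lineage cells can make up a sizeable share of the cells from juvenile cortex, even after debris removal. Stain a spare well or run flow on each prep for O4 and an astrocyte marker. If O4-positive cells are common, deplete them with anti-O4 beads before ACSA-2 labelling, and recheck purity and yield at your chosen age.
4. Papain and trituration can damage transporters and shear off the processes that carry them. Fix the enzyme lot, activation, digestion time, stroke count and time to plating.

The quickest test is to have both of you prepare half of the same pooled, minced cortex, count both suspensions blind, and assay them on one plate. Disagreement on the same tube implicates counting. If normalising to attached live cells removes the difference in uptake, you have your fix. If it doesn't, look at purity and digestion. Also plot your seven runs against age, operator and viability, although only a strong effect will show.

Run one time course to confirm that you consume no more than about 20 to 30% of the glutamate, and include wells without added glutamate, since damaged cells release it.

Meanwhile, put vehicle, drug and TFB-TBOA on every plate, express TBOA-sensitive uptake relative to that day's vehicle, and analyse with prep as a blocking factor. That may reveal your drug effect already. If depletion remains too noisy, switch to a five to ten minute radiolabelled D-aspartate assay.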